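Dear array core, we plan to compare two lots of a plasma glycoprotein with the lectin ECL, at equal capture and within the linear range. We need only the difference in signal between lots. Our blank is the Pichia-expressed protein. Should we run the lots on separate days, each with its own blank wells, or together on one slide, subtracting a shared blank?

Your blank is a material assumed to be silent, and if such a reference responds, everything measured against it shrinks. Psychologists meet this when a supposedly neutral nature video itself makes viewers feel detached, masking part of an induction's effect.

Likewise, yeast protein showing only high-mannose glycans can give more ECL signal than a galactosylated form, possibly by cross-reaction. Experience is mixed across labs, so check for that if you ever need positive or negative calls.

For the error to matter, though, the blank must survive into your answer. Subtract one number from both lots and it cancels from their difference, however large it is. Use the single slide, which also avoids day-to-day variation. Keep the shared blank, interleave replicate wells, and report the difference with its confidence interval.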